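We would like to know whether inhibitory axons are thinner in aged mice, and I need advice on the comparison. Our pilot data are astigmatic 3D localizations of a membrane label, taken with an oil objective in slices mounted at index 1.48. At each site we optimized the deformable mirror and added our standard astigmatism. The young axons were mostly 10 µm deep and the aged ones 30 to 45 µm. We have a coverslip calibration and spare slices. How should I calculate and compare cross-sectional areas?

Secure the z scale first, because depth alone could make your aged axons look thinner. Spherical aberration grows with depth, and the higher orders your mirror leaves behind reduce spot ellipticity. Your coverslip calibration then understates heights, and therefore areas. Recalibrating the pilot data cannot recover precision, since z error is roughly the uncertainty in wx − wy, the width difference, divided by its slope against z.

Reimage the spare slices with astigmatism that rises with depth:

1. Simulate spots for your optics and buffer at each depth. Refocus and remove only the modes your mirror corrects.
2. Fit spots at several trial amplitudes, and keep the amplitude that best reproduces your coverslip curve.
3. Optimize the mirror at each axon and add the value for its depth.
4. Correct drift and focal shift, then confirm that planes agree and axons appear hollow.

Now fit ellipses perpendicular to each axon and calculate area as π times the two semi-axes. Compare animals over the same depth range. Absolute diameter accuracy is not established for this approach, so check it against an object of known size.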